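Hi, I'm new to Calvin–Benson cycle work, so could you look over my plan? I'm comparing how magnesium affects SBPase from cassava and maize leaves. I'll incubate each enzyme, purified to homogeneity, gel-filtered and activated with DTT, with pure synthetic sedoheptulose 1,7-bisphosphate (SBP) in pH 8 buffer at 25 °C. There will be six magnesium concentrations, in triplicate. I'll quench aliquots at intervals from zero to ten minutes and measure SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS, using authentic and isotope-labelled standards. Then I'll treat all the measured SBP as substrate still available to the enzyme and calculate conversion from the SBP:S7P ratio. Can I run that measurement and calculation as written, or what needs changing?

The assumption that needs scrutiny is that the SBP reaching the mass spectrometer represents a pool the enzyme could actually use. Once dissolved, SBP distributes among ring anomers and a small open-chain fraction, and the enzyme need not accept them all. That would undermine the calculation if an unusable form stayed trapped throughout the assay. However, phosphorylated ketose rings of this kind reopen on a timescale of seconds or less, so the preferred form should be replenished well within a ten-minute time course.

Magnesium divides the pool again, into free and bound SBP, in proportions that will differ across your six concentrations. These also exchange rapidly. Binding can change the rate, which is part of the magnesium response you are measuring, but it does not permanently withdraw substrate. The amount held on the enzyme itself is negligible at ordinary catalytic concentrations.

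Next comes the possibility of another exit. In a leaf extract, aldolase could cleave SBP, transketolase could consume S7P, and other phosphatases could attack either. Your homogeneous, gel-filtered enzymes and synthetic substrate remove those routes, along with endogenous sugar phosphates that could be mistaken for either analyte. Spontaneous hydrolysis should be negligible over ten minutes at pH 8 and 25 °C. Each SBP consumed should therefore yield one S7P.

After quenching, the two compounds may differ in recovery and ionization, and magnesium could alter both. Raw peak ratios would be vulnerable, but your authentic and isotope-labelled standards address this, while the zero-time sample reveals any starting S7P signal. The calibrated ratio thus gives the fraction converted, S7P divided by the sum of SBP and S7P.

Run the measurement and calculation as written. I am confident that, in this purified system, the measured SBP can be treated as available substrate and the SBP:S7P ratio will give a valid measure of conversion for both enzymes.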